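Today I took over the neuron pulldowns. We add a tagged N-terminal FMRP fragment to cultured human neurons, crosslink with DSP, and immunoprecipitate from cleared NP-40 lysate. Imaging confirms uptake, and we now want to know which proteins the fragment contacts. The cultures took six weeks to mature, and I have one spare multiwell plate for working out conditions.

The spare plate goes to a DSP series spanning 0.5–100 µM, centered near 10 µM, for 30 minutes at room temperature. The customary 0.5–1 mM can pellet most of this bait, probably by linking RNA-protein assemblies together, and a few twofold dilutions would stop too high. I will blot both fractions for bait and endogenous FMRP, keeping the highest dose that leaves both pellet-to-soluble ratios at their untreated levels. Because the benefit over omitting DSP is unproven, I will also compare partner recovery against uncrosslinked neurons.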